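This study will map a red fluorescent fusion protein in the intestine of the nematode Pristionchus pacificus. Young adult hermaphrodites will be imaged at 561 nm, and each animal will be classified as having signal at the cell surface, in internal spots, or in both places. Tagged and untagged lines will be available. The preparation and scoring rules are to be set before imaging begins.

Intestinal images sum reporter light and natural gut fluorescence, which can mimic labeled spots. In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most visible gut background, but damages some reporters. Because Pristionchus could respond differently, we will first compare live and heated worms from both lines at identical acquisition and display settings, trying exposures from seconds to a minute. Untagged animals will show background, and tagged regions away from granules will show reporter survival. We will classify heated animals if background falls and brightness and pattern hold, and otherwise image live.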